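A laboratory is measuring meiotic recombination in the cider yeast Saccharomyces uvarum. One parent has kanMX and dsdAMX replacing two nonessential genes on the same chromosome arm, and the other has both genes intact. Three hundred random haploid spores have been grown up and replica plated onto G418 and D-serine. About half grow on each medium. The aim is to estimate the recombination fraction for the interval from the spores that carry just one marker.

Growth on D-serine is an indirect report of dsdAMX, and it can be wrong much more often than an antibiotic score. The selection depends on nitrogen source and uptake, so both growing noncarriers and struggling carriers are plausible.

Let r be the true recombination fraction. Assume that G418 calls are accurate and each D-serine call flips with probability e. A spore looks recombinant if it is a correctly scored recombinant or a miscalled parental type, so

observed fraction = r(1 − e) + (1 − r)e = r + e(1 − 2r).

If r and e were both 0.10, the result would be 0.18, nearly double the truth. Yet half the spores would still score resistant, because opposite errors cancel. Parental controls could also look perfect, since they represent only two backgrounds. These counts cannot separate r from e, so the locus needs an independent reading.

1. Keep the G418 scores and mark the D-serine scores as provisional.
2. Run colony PCR at the dsdAMX locus on every spore clone. Use a flanking primer, a cassette primer and a native-gene primer, placed to give a different product size for each allele. Include both parents and a no-template reaction.
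3. Repeat empty lanes. Where both products appear, restreak and check ploidy.
4. Check kanMX by PCR in about 30 clones covering all four classes, and type everyone if errors are confirmed. Finding none in n clones only bounds the rate below about 3/n at 95% confidence.
5. Sort disagreements by direction, plate and genotype, and retest them from single colonies.
6. Store plate, PCR and final calls separately. Recheck segregation, then divide confirmed recombinants by all resolved spores.

Evidence on the frequency and cause of these errors is limited, and rates may differ in this species. Plates alone become reasonable once they have matched PCR across these genotypes on the laboratory's own medium.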